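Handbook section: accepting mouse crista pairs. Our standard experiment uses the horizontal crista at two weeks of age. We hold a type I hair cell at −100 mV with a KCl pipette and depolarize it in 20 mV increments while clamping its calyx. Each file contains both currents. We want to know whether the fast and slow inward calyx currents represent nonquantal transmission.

Such currents arise either through the hair cell or when an unsealed pipette drives K+ onto the calyx. Both routes give graded, time-locked responses.

1. Inspect the same sweeps' raw presynaptic current, because leak subtraction conceals failure.
2. Require membrane capacity transients and voltage-gated currents, because an open pipette has neither. This matters most; exclude sweeps lacking them.
3. Compare calyx onset and offset jumps, because symmetry indicates artifact.
4. Step the calyx +10 mV and fit its relaxation, because a time constant within about 10% of the evoked one also suggests artifact.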